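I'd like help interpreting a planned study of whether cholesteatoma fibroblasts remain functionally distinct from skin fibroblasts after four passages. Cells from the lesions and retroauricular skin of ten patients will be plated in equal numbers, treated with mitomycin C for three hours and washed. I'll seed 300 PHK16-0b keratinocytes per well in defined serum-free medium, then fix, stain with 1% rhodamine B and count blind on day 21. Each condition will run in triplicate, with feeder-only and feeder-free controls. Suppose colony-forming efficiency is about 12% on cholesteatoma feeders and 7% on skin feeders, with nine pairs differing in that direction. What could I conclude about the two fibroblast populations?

I'll start with what would be on the plates: about 36 colonies per well against 21, a roughly 1.7-fold difference at easily countable densities. Nine of ten pairs agreeing gives a two-sided sign-test probability of about 0.02, and pairing takes care of donor age and genetic background.

I wonder first whether using PHK16-0b could create the difference. It is an immortalised line, so its growth requirements may differ from those of normal keratinocytes. But the same cells go onto both feeders in the same medium, and they can only respond differently if the feeders provide something different. Reduced dependence on growth signals would more likely shrink the contrast. The line limits how far I can extrapolate to normal epithelium, but it can't make identical fibroblasts look distinct.

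Next I ask whether the feeders could distort the count. Rhodamine B also stains fibroblasts, but cells escaping mitomycin would need to produce about 15 extra keratinocyte-like colonies per well, which would be obvious in the feeder-only controls. Alternatively, one feeder type might deteriorate faster over three weeks without serum. With equal plating and identical treatment, that would need to be a substantial, consistent loss, which those same wells should reveal. I have no particular reason to expect it, and it would itself reflect a difference between the populations.

I would conclude that cholesteatoma fibroblasts remain functionally distinct from matched retroauricular skin fibroblasts after four passages, supporting about 1.7 times as much colony formation by this keratinocyte line. The difference therefore persists outside the lesion's immediate environment, and the feeder-free wells will show how each population compares with no support. The result would leave open whether secreted factors, matrix or cell contact are responsible, and whether the trait arose from the disease or the cells' anatomical origin.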